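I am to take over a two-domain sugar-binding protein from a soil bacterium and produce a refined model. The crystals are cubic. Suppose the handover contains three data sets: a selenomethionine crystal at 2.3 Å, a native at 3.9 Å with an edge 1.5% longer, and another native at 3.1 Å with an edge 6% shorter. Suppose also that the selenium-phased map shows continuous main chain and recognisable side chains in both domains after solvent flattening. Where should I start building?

The spread of cell edges makes me think about cross-crystal averaging, so I should recall when the choice of partner matters. It matters when the phases are weak and all I have is a crude mask and a guessed operator. In that position, a two-domain protein in cubic crystals is known to benefit from a low-resolution partner with a close cell, while a sharper, shrunken partner is said to give maps nobody can interpret. I would then average with the close cell first and carry each domain's density into the sharper crystal by molecular replacement.

Here, though, my best-diffracting crystal supplies its own phases, and I can already follow both domains in its map. Averaging would be a way to reach an interpretable map, and I am starting with one. Neither native offers higher resolution, so I have no reason to transfer the solution before building.

I will autobuild into the 2.3 Å map, check the sequence register against the selenium sites, finish the loops by hand and refine against those data.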